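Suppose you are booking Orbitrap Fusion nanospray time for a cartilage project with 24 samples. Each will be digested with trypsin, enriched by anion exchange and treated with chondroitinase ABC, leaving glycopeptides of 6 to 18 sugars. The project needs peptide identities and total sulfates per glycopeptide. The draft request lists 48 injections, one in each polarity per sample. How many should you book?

1. Book 24 positive-mode injections. Sulfate loss in the source is limited for these glycopeptides, so one run can supply both answers.
2. Identify peptides by HCD, but count sulfates from precursor masses, subtracting any phosphate. Extensive loss comes during fragmentation, after the precursor is measured.
3. Overlay precursors 79.9568 Da apart to check your source. Accept counts if the lighter form is minor or elutes separately, and call them minimums until then.
4. Reserve a few spare injections. If a substantial lighter form coelutes, rerun with softer source settings and keep them if its share falls.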